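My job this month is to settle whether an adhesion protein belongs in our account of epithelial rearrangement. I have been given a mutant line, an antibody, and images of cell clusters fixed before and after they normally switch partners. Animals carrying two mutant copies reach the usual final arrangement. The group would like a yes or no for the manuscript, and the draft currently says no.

I should make mosaics and analyze them by the position of the mutant cells before answering. If junctions compete through relative adhesion, an animal lacking the protein everywhere may keep its balance. Scoring more images, verifying the null, or excluding paralogs would leave that possibility open.

First, I will generate small, marked clones by recombination, keeping the same allele so that the comparison is fair. Clonal RNAi is my fallback.

Next, I need a map of each cluster giving every cell's position and genotype. It must include the surrounding cells, since a protein absent from the remodeling junction could still act along the cluster's rim.

The step I must get right is the grouping. Mutant cells may be giving up a contact, forming one, or enclosing the cluster, and either one or both of a pair may be mutant. Each arrangement gets its own row. A single row labeled "mosaic" would dilute a severe class with unaffected ones.

I will fix the tissue once wild-type clusters have finished and assign one of four outcomes: old junction retained, stalled at a four-way vertex, completed, or abnormally sorted. Each row's defect rate is the number in the three faulty categories divided by the number scored.

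Then I will compare every row with entirely wild-type clusters in the same tissue and with the uniform mutants. Defects mainly in mixed clusters would point to sensitivity to differences between neighbors.

Finally, I will see whether the vulnerable positions agree with our antibody staining and with mosaics of the binding partner.

I must word the answer carefully. The balance explanation is inferred from two proteins in one tissue, and disruption by an imposed imbalance would not prove that a natural one drives rearrangement. Normal results across well-filled rows would support a firmer no. Until then, the draft should say that rearrangement survives uniform loss and that unequal loss remains untested.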